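Why would a kinase seem not to need its regulators? I've been reading about aPKC, which, once isolated on beads with its substrate, is released by ATP alone. Isolation probably removes bound ADP, bypassing the slow step that the regulators assist. The wider point for me is that a workup can dislodge something weakly held, and we then describe the altered sample as the original.

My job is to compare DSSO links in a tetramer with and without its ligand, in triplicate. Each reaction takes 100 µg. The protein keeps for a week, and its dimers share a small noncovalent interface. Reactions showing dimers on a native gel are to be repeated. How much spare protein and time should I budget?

That depends on whether those failures are real. My workup is the gel, and the weak hold is between dimers. I could repeat good reactions indefinitely, or credit the ligand with preventing dissociation that occurs only during electrophoresis. Here there's nothing like ADP to put back.

A DSSO-treated complex can split on native gels yet remain assembled in solution, for uncertain reasons and with unknown frequency. I'll therefore budget after a size-exclusion pilot, comparing treated with untreated protein in each ligand state, at similar concentrations in physiological buffer. Peaks that elute like their controls get digested. I'll calculate spare protein from tetramer recovery, and schedule no repeats merely for dimer bands or for sparse links across that small interface.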